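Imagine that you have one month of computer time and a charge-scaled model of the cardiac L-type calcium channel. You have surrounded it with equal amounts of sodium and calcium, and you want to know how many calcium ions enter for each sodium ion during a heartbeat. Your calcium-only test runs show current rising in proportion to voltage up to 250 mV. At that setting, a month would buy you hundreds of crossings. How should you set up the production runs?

Run the mixture at about 100 mV or less, and collect your events through longer runs and replicates. Work out that voltage as the charge-scaling factor times the field times the box height. Calcium wins by blocking sodium, and in simulations that advantage can fall from tens to one to about even by 200 mV. Your straight current–voltage line cannot warn you, because those runs had no sodium to block. The threshold may differ between models, so report any higher voltage separately, and compare ratios only at matching effective voltages.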